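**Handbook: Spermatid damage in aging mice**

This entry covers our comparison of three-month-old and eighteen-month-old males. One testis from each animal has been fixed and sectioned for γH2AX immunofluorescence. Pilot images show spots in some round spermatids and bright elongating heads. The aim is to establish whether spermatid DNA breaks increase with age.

1. Include peanut agglutinin (about 5 µg/mL) alongside DAPI, because the antibody might also label the adjoining acrosome. Secondary-only and sex-body controls would miss this.
2. Image well-separated fluorophores sequentially, with single-stain controls for bleed-through. Use 0.3 µm confocal spacing and avoid projections, which superimpose structures.
3. Above all, check each stage of normal testis for overlap. Cross-reactivity has not been established, and laboratories differ over round spermatids.
4. Remove the acrosome, dilated by measured blur, from the nuclear mask only at overlapping stages. Masking elsewhere wastes chromatin.
5. Score round-spermatid foci within the resulting region, starting at twice nucleoplasmic background over two planes. Calibrate this provisional threshold against untreated and irradiated tissue.
6. Compare mean background-subtracted intensity in elongating cells step for step, since steps 9–12 normally contain γH2AX.
7. After masking, recalculate each animal with no mask and a wider one, because a vanishing age effect may be acrosomal. Report each group's excluded volume and unscorable cells.
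8. Verify differences with another γH2AX antibody and TUNEL, since γH2AX reports breaks indirectly.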